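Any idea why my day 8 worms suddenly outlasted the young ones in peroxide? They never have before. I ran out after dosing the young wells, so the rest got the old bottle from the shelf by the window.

The old bottle is almost certainly the reason. Hydrogen peroxide breaks down with light, warmth and time, so your day 8 worms probably got a weaker dose than the young ones. Since age and bottle changed together, this run can't be used for the age comparison. Note why and exclude it.

If you want to confirm it, dilute the old stock and read its absorbance at 240 nm in a quartz or other cuvette transparent at that wavelength. A 1:1,000 dilution of good 30% peroxide should read about 0.43 against water with a 1 cm path. Alternatively, split one batch of young worms between the old bottle and a new one at the same nominal dose. Slower killing with the old bottle settles it.

Repeat with fresh peroxide at your usual concentration, making one working dilution just before use, with about 20% more than all the wells need. Alternate young and old wells as you dose, and include buffer-only wells for each age. Keep the new stock dark at 4°C, date it, and retire the one by the window.

I'd expect your usual pattern to return. If the old worms still win with a shared solution, wash both groups three times before dosing, since carried-over bacteria contain catalase that consumes peroxide.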